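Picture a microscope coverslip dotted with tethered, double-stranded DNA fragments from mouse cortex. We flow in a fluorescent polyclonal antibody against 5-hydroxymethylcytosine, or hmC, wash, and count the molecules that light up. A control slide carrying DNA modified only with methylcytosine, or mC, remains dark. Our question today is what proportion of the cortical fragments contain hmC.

Before counting dark molecules as negative, remember that a CpG has two cytosines, one per strand. An antibody may recognize hmC/mC and hmC/hmC but almost ignore hmC/C, even when plentiful. Our dark control cannot warn us, because mC can assist recognition while scarcely being bound itself.

So tether matched hmC/mC, hmC/C and mC/mC duplexes separately, and compare their labelled fractions across antibody concentrations. The first two each contain one hmC. If only the first lights up, our cortical count probably misses molecules. This behaviour is documented for a single polyclonal, which is why we measure ours.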